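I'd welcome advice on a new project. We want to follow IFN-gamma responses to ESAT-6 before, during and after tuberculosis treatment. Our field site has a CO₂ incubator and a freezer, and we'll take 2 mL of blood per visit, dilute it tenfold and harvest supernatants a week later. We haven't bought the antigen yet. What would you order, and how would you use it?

I'd choose by asking what can survive a long stay in an unstabilised biological fluid. Chemistry carries on throughout such a wait, steadily replacing the original molecule with its products. Drug analysts run into this when a metabolite detectable in freshly thawed plasma goes missing after prolonged preparation, probably because it has decomposed.

Your antigen has to keep T cells stimulated for days, surrounded by blood proteases. Those probably destroy short peptides too quickly, which would explain why overlapping pools can work overnight and yield almost no IFN-gamma after a week. With a baseline already near zero, you could miss any decline during treatment.

I'd order recombinant ESAT-6, with under 20 EU/mg of endotoxin. Use it at a final 5 µg/mL in your 1:10 blood, alongside medium, mitogen and an irrelevant protein from the same production system. Other groups' experience is mixed, so buy a little peptide pool too, and compare the two overnight and at seven days in sensitised and unexposed volunteers. Peptide responses found only overnight would point to the format, while protein responses in unexposed people would suggest contamination or cross-reactivity.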